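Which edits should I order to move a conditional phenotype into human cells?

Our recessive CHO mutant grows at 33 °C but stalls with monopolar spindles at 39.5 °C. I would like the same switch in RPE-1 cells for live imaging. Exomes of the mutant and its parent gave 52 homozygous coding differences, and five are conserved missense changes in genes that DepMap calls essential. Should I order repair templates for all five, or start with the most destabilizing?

Best answer: Hold the order, because the edit you need could be a knockout. Cells can lose a protein entirely and miss it only when hot. DepMap reflects growth at about 37 °C, so it cannot exclude such genes.

Return to all 52 variants, including stops, frameshifts and canonical splice changes. Rank them by relevance to centrosomes and spindle assembly, with no penalty for being nonessential. Find which wild-type cDNA rescues your mutant, then copy that lesion. Check several temperatures in RPE-1, since the requirement may differ between cell types.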